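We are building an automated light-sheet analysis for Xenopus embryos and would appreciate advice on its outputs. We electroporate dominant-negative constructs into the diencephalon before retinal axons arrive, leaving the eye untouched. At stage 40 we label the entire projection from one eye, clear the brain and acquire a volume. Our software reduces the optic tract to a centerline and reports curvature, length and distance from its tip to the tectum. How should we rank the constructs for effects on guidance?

Keep the tract's width in your output. A centerline can be identical whether all the axons round the turn or many stop there, so your current measurements could rank a strong defect as harmless.

1. Generate lateral projections in a standard orientation. Use control brains to set the turn's anatomical position, the edge threshold and the downstream search limit, and then lock those settings.
2. With construct identities hidden, measure the width perpendicular to the tract at the turn. Find the greatest width beyond it, and divide that by the width at the turn.
3. Do this for every well-filled specimen, however normal its tip position. Assign zero when axons reach the turn but none pass, and list tracts that fall short separately.
4. Rank constructs by the drop in this ratio relative to control-electroporated siblings, which should be near one.
5. Open the volumes for each hit. Look for endings at the turn, and inspect both widths, since splaying can mimic or mask a stall.

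Retain a direction score, because a whole tract can turn wrongly without thinning. The ratio has been tried at only this choice point, so check your automated values against manual ones, and do not report them as percentages of axons.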